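Activated mouse CD8+ T cells lose surface VISTA (PD-1H) within 24 hours when diluted below about 3 × 10⁶/mL in 96-well plates, while dense cultures keep it for at least 72 hours. Dilution causes this loss, whereas activation itself raises expression. A routine split to 0.5–1 × 10⁶/mL could therefore make an anti-VISTA antibody seem inactive or make control cells stain like knockouts. When your experiment depends on the cells' own VISTA, keep them dense.

1. Keep cultures at 3 × 10⁶ live cells/mL in 96-well plates instead of diluting further. A reasonable starting volume is 200 µL, or 6 × 10⁵ cells per well, though the best volume isn't established.

2. Watch viability and medium color, feed by partial exchange if needed, and retain some old medium when reseeding. How density sustains VISTA is unknown. It may act through conditioned or oxygen-depleted medium, in which case fresh medium could lower VISTA even in dense wells, so restain the day after feeding or washing.

3. Confirm surface VISTA by flow cytometry just before the assay, using a viability dye and a knockout or isotype control. If cells are negative, check the stain, activation and earlier splits before continuing.

4. Keep cells dense during the assay, and match density across groups. If you must dilute, do it at the last moment and keep the assay short, although no safe window is established. Stain untreated parallel wells at the endpoint before trusting a negative result.

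To use a lower density or another vessel, first divide one VISTA-positive batch. Keep part at 3 × 10⁶/mL in its own medium in 96-well plates, and move the rest to your intended conditions. Compare staining intensity above background at 24 hours and the assay endpoint. If the dense reference stays clearly positive and your cells match it, proceed. If yours are clearly dimmer, keep the dense format. If the reference fades, troubleshoot as in step 3. This detects loss but doesn't explain it.

The effect isn't established for other vessels or for CD4+, naive, myeloid or human cells. Human blood T cells and cultured human CAR-T cells have no detectable VISTA to preserve, although the CAR-T cells gain it after entering spleen or tumor in mice. Your usual approach remains right for expanding cells for work unrelated to VISTA, confirming gene edits from DNA or staining directly after isolation. If your result depends on surface VISTA in activated mouse CD8+ cultures, seed at 3 × 10⁶/mL and confirm expression before you start.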